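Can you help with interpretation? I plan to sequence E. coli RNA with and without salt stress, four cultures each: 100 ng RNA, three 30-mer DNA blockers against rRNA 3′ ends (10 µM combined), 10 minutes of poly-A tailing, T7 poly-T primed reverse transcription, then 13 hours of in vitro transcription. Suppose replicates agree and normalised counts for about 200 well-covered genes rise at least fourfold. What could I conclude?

Each gene is compared with itself across conditions, so constant differences in tailing, priming and amplification efficiency largely cancel. The question is which errors could change with salt stress.

The blockers might bind some messenger RNAs and hinder their capture. However, three specific 30-mers should have few strong unintended matches, and blocking of tailing requires binding at or near a 3′ end. They are also present in large excess in both conditions, so an affected transcript should lose a similar fraction in each. An occasional gene could be obscured, but a fourfold condition-dependent effect on 200 well-covered genes is implausible.

Tailing captures RNA 3′ ends, including those of nascent transcripts and decay fragments. Salt stress can alter termination and decay, so this bias need not cancel perfectly. It could matter for individual genes, especially within operons, but capture per transcript would have to change about fourfold to create these results from nothing. That is unlikely across most of the set, and a sharply changed coverage pattern would flag the exceptions.

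Equal RNA input and normalisation also remove information about RNA per cell. A general fall in other transcripts could make unchanged ones appear induced, but they would have to fall by about three quarters while these 200 were spared. Excluding rRNA and tRNA and using median-ratio normalisation prevents variable depletion or a few dominant transcripts from producing such a shift.

The supported conclusion is that salt stress substantially raises the abundance of these roughly 200 transcripts relative to the rest of the transcriptome, with most being real responses. Known osmotic genes such as proVWX, otsBA and osmY would be expected among them, depending on sampling time. The data would not separate increased transcription from stabilisation, or direct osmotic regulation from slowed growth, and changes per cell would require spike-ins added by cell number.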